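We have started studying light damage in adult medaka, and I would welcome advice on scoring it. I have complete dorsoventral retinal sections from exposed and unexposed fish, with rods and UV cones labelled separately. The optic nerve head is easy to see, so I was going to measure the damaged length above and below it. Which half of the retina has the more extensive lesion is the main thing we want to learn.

Trace each retina from ventral to dorsal margin and divide it at half its length, M. In zebrafish, the nerve lies so far ventrally that splitting there can make a mostly ventral rod lesion look dorsal. Medaka may differ, so plot the nerve, midpoint and lesion together to check.

For each subtype separately, locate the ventral and dorsal lesion borders, a and b, along your trace, using a fixed threshold against unexposed retina. Ventral extent is max(0, min(b, M) − a), and dorsal extent is max(0, b − max(a, M)). Divide both by M and compare within each fish.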